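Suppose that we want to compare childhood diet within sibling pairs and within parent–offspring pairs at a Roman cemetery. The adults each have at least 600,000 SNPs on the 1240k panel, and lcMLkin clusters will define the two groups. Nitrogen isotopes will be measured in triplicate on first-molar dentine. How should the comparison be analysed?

Here the grouping variable is itself an estimate. Replicating the outcome does nothing to correct membership of the wrong group, and misassignment generally blurs a real contrast.

Membership depends on k0, the portion of the genome lacking any shared inherited copy. Even at this coverage, lcMLkin can give parent and child a value within the sibling cluster, an error whose cause and frequency are unknown. Two childhoods a generation apart would then count as contemporary, and if diet changed, siblings would seem less alike than they were.

The analysis therefore starts by verifying every pair. Run ancIBD on individually imputed genomes, distinguishing the almost complete sharing of parent and child from the more fragmented three quarters of siblings. Confirm with mismatch rates in chromosomal windows, which keep to one level in the former and three in the latter. Regroup pairs when both tests contradict k0, omit those on which the tests conflict, and only then compare isotope differences.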